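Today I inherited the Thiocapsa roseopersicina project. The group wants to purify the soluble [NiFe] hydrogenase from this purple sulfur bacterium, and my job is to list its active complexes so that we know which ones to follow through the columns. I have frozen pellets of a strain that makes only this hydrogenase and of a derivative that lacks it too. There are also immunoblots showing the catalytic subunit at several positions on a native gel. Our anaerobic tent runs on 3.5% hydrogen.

My first thought is to stain in a dish in the tent, but what would the enzyme get? Dissolved H2 at room temperature is about 0.8 mM times the partial pressure in atmospheres, and 0.8 × 0.035 gives 28 µM. That is roughly a thirtieth of saturation. Hydrogen both feeds the reaction and helps reactivate oxidized enzyme, and complexes differ in how much they need. I could miss a major form and plan the whole purification without it. My list has to come from pure hydrogen.

1. I will run two chilled, anoxic Blue Native gels, each carrying both strains at 300 µg per lane.
2. In the tent, I will seal one in a gas-tight jar of anoxic buffer with 1 mM benzyl viologen. I can add tetrazolium chloride for a permanent stain.
3. At the vented gassing station, I will flush the jar with 100% H2 and keep it under that gas throughout.
4. I will photograph through the glass at intervals until nothing new appears.
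5. The second gel will get tent gas, with the same dye and time, to show me which forms need high hydrogen.
6. I will cut out every active band that the deletion lacks, including faint ones, for mass spectrometry.

I will label bands by apparent mass, then compare these with summed subunit masses, allowing repeats. Finding all the subunits together will not prove a single complex, since active and inactive species can comigrate. Small subunits may go undetected, and some subcomplexes may form during the run. If a band vanishes between preparations, I will look for shifted subunits across a sliced lane before calling it disassembly.

The support for this hydrogen effect is qualitative and comes from one cyanobacterial enzyme, so my duplicate will tell me whether it applies here. Any claim about activity in living cells will need lower pressures.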